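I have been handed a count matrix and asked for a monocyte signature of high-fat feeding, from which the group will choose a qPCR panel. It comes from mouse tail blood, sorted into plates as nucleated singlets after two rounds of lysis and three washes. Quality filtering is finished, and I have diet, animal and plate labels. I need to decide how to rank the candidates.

First I will put globin into the diet model, or uneven red-cell carryover could choose my panel. Sorting for nuclei misses red cells travelling with monocytes, and their RNA can swallow many reads. With possibly 40% of wells affected despite lysis, I cannot dismiss them as outliers. That figure is uncertain, so I will check ours.

My score will be each well's average log(counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Histogram valleys, if present, will define categorical tiers; otherwise the covariate stays continuous. Shortlisted genes must also hold up in globin-free wells.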